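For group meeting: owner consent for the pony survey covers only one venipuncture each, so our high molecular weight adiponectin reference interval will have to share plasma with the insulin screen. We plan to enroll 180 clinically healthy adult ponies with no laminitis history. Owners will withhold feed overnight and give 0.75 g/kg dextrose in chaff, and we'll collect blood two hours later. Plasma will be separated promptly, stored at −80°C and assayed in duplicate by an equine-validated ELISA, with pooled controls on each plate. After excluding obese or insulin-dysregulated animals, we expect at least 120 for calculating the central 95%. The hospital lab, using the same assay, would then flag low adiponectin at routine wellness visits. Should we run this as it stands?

The numbers are adequate, since 120 animals is the conventional minimum for a nonparametric central 95% interval, and enrolling 180 allows a third to be excluded. Prompt separation, frozen storage, duplicates and pooled controls address handling and plate drift, while using the same ELISA avoids a change of method at the hospital. Excluding obese and insulin-dysregulated ponies makes the reference group healthier than the clinic population, but that is appropriate for an interval meant to describe health.

The two groups also differ in their state at sampling. Every reference pony will have been fasted and then given dextrose two hours earlier, whereas ponies at wellness visits will generally have had no such challenge. The interval transfers only if that preparation leaves high molecular weight adiponectin essentially unchanged.

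It might, because adiponectin is an abundant hormone that generally varies much more slowly than insulin. However, the sample is deliberately timed to catch raised glucose and insulin, adipose tissue responds to both, and feeding can shift plasma volume. Slow turnover argues against a dramatic change, but does not exclude a modest one in this fraction in ponies. A modest change could matter at the cutoff. For a roughly normal distribution, a reference limit raised by half a standard deviation would flag about 7% of healthy ponies instead of 2.5%, while a downward shift would miss some truly low animals.

Nothing in the survey would reveal this. Assay validation and pooled controls show that the concentration is measured reliably, and more ponies would only make a post-challenge limit more precise. Moving the single draw ahead of the dextrose would remove the challenge, but resting insulin would miss some of the dysregulated animals you need to exclude. The two-hour sample is therefore worth keeping, and the missing comparison has to come from other animals.

I would run the survey with one addition before the hospital adopts the interval. In a separately consented group of perhaps 20 ponies, compare a sample taken under wellness-visit conditions with one taken after the full fasting and dextrose protocol, assaying each pair on the same plate. Release the interval for routine flagging if the confidence limits for the difference fall within a preset allowable bias. Until then, label it as a post-dextrose interval only.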